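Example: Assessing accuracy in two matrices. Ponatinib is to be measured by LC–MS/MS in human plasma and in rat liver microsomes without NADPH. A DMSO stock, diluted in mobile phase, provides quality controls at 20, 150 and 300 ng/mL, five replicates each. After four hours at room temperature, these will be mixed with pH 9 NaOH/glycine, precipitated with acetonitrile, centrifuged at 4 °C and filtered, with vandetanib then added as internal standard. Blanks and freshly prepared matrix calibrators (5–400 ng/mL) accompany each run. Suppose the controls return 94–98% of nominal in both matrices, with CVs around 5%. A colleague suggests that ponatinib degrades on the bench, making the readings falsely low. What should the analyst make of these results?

Your colleague's idea is one this design tests directly. The controls sat for four hours while the calibrators were fresh, so bench degradation would lower only the controls. They came back just 2–6% below nominal. With a 5% CV and five replicates, each mean has a standard error of roughly 2%, before calibration error. A loss of a few percent is possible, but one approaching the usual 15% acceptance limit would have been obvious. Without NADPH, you also wouldn't expect appreciable P450 metabolism in the microsomes.

Could a real loss be hidden? If controls and calibrators share a stock, deterioration of that stock would cancel, but that is a separate question from stability in matrix. Adding vandetanib after filtration leaves extraction losses uncorrected, but the matrix calibrators undergo the same losses. To conceal substantial degradation, the controls would need a compensating gain of roughly 10% or more at all three levels in both matrices, and nothing here suggests one.

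I would report acceptable accuracy and precision in both matrices, with no meaningful degradation over four hours at room temperature. The small negative bias is within ordinary preparation and calibration error and needs no correction. The conclusion covers these conditions, and doesn't extend to longer storage or NADPH-supplemented incubations.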